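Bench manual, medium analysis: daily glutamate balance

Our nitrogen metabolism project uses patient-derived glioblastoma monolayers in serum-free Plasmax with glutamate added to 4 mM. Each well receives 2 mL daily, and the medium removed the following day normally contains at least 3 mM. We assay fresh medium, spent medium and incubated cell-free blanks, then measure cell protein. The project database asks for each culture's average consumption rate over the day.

1. Consider whether the supply lasts. At the ordinary 100 µM, these cells can empty the medium of glutamate in around 3 hours and then wait some 21 hours for more. An overnight difference then just equals the supply, and only early sampling gives a rate. Here, millimolar glutamate remains at collection, so the ordinary endpoint calculation applies.
2. Dilute samples into the assay's linear range, because a saturated signal would conceal consumption.
3. Subtract the spent concentration from the incubated blank, in µM. Using the blank accounts for changes that happen without cells.
4. Multiply by 2 mL, then divide by 24 hours and by protein in mg to obtain nmol per hour per mg. The whole interval counts because substrate was present throughout.
5. Record the starting concentration beside the rate, since uptake at 4 mM need not match uptake at physiological levels.
6. Look at the residual concentration whenever you add a line. Laboratories report mixed findings on clearance speed, and this confirms that yours still leaves plenty.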